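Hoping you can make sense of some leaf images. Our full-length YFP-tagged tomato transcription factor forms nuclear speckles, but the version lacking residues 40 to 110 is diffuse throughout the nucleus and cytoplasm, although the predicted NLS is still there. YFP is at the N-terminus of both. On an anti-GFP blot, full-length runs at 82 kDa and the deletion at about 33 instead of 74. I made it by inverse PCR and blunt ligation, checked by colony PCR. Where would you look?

I'd sequence the ligation junction first, because this looks like a frameshift. YFP plus the first 39 residues is about 31 kDa, and a short out-of-frame tail would bring it to 33. That product would lack everything downstream and diffuse freely through nuclear pores, so the images don't yet tell you anything about residues 40 to 110.

1. Most likely, a base was lost or gained at the junction. Blunt ligation readily captures primers missing a terminal base, and colony PCR can't resolve that. Sequence four to six more colonies, as a correct one may already be on your plate.
2. The primer design may be out of frame, particularly if every clone has the same error. Check that it removes exactly 213 bases without creating a stop codon, and reorder if necessary.
3. If the whole coding sequence is correct, the protein may be cleaved near the new junction. Look for faint 74 kDa signal after harvesting earlier and grinding frozen tissue into hot SDS buffer. If cleavage persists, shift the deletion boundaries.

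Whole-plasmid sequencing is worthwhile here because it also catches PCR errors elsewhere. If no clone is right, rebuild by overlap assembly, then transform Agrobacterium with the verified plasmid. Confirm the 74 kDa band, and compare speckles with full-length in nuclei of similar brightness, since speckling often depends on expression level.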